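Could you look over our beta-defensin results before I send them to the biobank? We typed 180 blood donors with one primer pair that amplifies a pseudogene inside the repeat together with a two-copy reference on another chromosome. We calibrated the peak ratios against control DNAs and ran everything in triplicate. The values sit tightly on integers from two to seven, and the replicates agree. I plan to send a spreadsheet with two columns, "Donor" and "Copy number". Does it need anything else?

Sent as it stands, the spreadsheet could list four-copy donors as having three. Your assay counts only copies that amplify. A primer-site variant, especially likely in a pseudogene, can silence one copy and give a clean integer that is one too low in every replicate.

Keep the observed numbers, but head the column "Copies detected by single-locus paralog ratio test". Explain in a footnote that three means "3 detected, 4 not excluded". Drop that qualification once independent markers agree, for example by multiplex ligation-dependent probe amplification, and include your cleanest samples in that check.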